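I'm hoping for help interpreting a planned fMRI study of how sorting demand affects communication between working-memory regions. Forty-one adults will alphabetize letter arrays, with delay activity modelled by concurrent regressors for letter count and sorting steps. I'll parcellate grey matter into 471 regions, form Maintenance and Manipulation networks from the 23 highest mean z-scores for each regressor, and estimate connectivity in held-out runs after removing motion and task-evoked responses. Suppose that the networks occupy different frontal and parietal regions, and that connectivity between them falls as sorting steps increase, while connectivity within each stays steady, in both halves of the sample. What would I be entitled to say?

The first thing I'd consider is whether choosing regions by their responses could manufacture the pattern. Your held-out runs largely remove that circularity, and selecting for activation doesn't force coupling to fall with demand.

Leftover task responses or motion could also shift correlations, since regression is never perfect. However, shared residual activation would usually raise coupling on harder trials, and added noise would tend to weaken correlations within networks too. An artefact would have to lower only the between-network values, which makes it a less likely explanation.

Finally, longer arrays usually need more sorting. Your concurrent regressors separate those effects when defining the networks, but the connectivity comparison also needs letter count held constant before you call the decline specific to sorting.

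You could say that maintenance and manipulation demands preferentially engage different frontoparietal regions, and that these networks become more functionally segregated as sorting demand rises, through reduced coupling between them with no detectable change within them, consistently across both halves of your sample. Support that contrast with a direct test of the between-network against the within-network slopes. Reduced communication is a reasonable interpretation, but the correlations don't establish direction of influence, active inhibition or a benefit to performance.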